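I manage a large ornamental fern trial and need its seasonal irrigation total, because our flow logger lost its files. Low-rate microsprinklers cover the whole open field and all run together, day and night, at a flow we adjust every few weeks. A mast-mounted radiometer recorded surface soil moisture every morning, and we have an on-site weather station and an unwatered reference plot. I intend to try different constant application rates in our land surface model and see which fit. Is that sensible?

Yes, use constant rates. They cause trouble when the real water arrives in pulses, which can leave modeled soil wetter than an equal continuous supply. With 0.01 cm³/cm³ potentially worth 20% or more of the estimate, treating morning watering as steady can add about half to the total despite excellent correlation. Your sprinklers run day and night, so your assumed schedule already matches the real one.

Begin by comparing model and radiometer on the reference plot to identify any offset. Divide the season into windows of 16–24 days, aligned with flow changes where possible. Draw about 100 rates for each, from a range balanced around your best guess, since a long upper tail can turn noise into overestimation.

Score each run with exp(−Σ(measured − modeled)²/(2σ²)), taking σ as the radiometer's moisture error standard deviation. Scale the scores to sum to one. Irrigation is the weighted mean water input less rainfall. Resample the states to start the following window.

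Reported performance varies, so confirm that the procedure recovers a known synthetic seasonal total with realistic noise.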